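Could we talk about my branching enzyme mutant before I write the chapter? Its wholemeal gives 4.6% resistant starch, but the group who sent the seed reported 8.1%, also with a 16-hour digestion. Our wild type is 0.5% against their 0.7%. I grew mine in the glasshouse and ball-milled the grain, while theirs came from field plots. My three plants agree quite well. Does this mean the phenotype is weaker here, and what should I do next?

You can't call it weaker yet, and my first suspect is the ball milling. Your mutant is about nine times its wild type and theirs about twelve, so the phenotype is clearly there. Both your values are lower, which hints at a method difference, and agreement among three plants can't reveal a bias they all share.

I'd consider these causes, in order:

- Ball milling damages granules and breaks up the tissue shielding them, making resistant starch digestible. Remill through a 0.5 mm screen on a cyclone or centrifugal mill, or better, match their mill and screen.
- The assays may differ despite both taking 16 hours, since enzyme activity and shaking matter. In wheat wholemeal, the pancreatic α-amylase lot alone can shift results twofold, enough to cover your gap, while kit controls still pass. Compare protocols and lot numbers, check your resistant starch control, and confirm that both figures are per dry wholemeal rather than per starch.
- Growing conditions may have changed the starch, particularly temperature during grain filling. Compare amylose, total starch and grain weight with theirs. If amylose is well down, confirm the genotype too, including every mutant copy if alleles are stacked.

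Start by splitting grain from each mutant and wild-type plant between your ball mill and their type of mill, then assay everything in one run. Measure starch damage too if you can. If the mutant climbs towards 8% with gentler milling, you have your likely explanation.

Meanwhile, ask for a few grams of their flour and field grain, and a little of their α-amylase. If their flour reads low in your hands, the difference is in the assay, so try both enzyme lots side by side. If it reads near 8%, and their grain still beats yours when milled identically, the difference is biological. Attributing that to environment would take the same seed grown in both settings, which the chapter can leave as future work.

For now, you can write that the mutant had about ninefold more resistant starch than wild type in ball-milled wholemeal from glasshouse plants, quoting their figure alongside the differences in method. State your lot and treat the ratio as provisional until checked with a second, since lots can shift mutant and wild type unequally.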